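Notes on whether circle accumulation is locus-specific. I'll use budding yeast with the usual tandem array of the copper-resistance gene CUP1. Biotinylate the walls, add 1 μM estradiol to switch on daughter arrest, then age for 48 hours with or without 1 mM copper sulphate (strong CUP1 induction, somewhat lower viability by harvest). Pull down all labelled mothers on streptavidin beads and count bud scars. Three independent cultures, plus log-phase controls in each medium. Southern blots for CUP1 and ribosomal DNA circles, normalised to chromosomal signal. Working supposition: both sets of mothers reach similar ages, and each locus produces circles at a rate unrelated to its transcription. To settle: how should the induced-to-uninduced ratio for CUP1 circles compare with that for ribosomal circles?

Your circle signal reflects formation, replication and retention over a mother's divisions. Ribosomal circles can reach hundreds per old cell and should greatly outnumber CUP1 circles, but that difference cancels within each induced-to-uninduced ratio. With similar ages and transcription-independent formation, neither ratio has much reason to move.

The main alternative is that copper favours mothers carrying extra CUP1 on circles. However, your labelled cohort is fixed, daughter arrest prevents resistant lineages from taking over, and the beads recover dead mothers as well as live ones. Selection would need to act through extra divisions, which similar ages largely exclude, or through loss of DNA from dead cells. As a rough extreme, if copper removed the DNA of an extra 20% of mothers, all lacking CUP1 circles, enrichment would be only 1.25-fold. Doubling the signal would require losing half the mothers just as selectively.

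Chromosomal CUP1 expansion could alter your denominator, but halving the ratio would require the average array to double. That is implausible without competitive outgrowth, and your log-phase controls provide a reference for array size.

You should therefore find the two ratios about equal, and both near one. A severalfold rise confined to CUP1, with matching bud scars, would count against your supposition.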